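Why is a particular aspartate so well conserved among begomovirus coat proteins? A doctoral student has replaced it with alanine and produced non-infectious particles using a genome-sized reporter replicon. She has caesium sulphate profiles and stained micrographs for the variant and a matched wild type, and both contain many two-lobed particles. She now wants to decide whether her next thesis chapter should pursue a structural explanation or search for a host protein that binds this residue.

Most people would first compare the share of paired particles and, finding it normal, start looking for a binding partner. Consider what that share contains.

Genome-sized DNA yields G fused geminates, D doubles made of two distinct isometric shells, and I singles. The paired share is (G + D)/(G + D + I), which exceeds the geminate share by D/(G + D + I). Losing the interface removes G but can leave D abundant, so the excess can be the entire signal. The gradient cannot expose this, since similar protein-to-DNA ratios give similar densities.

G must therefore be measured through a feature that fusion creates. Fused shells each lack a pentamer where they meet, and show a straight division across their whole width. Doubles remain rounded and lack this division. She should set that criterion on wild type, score coded images, log ambiguous particles separately, and compare G/(G + D + I).

If only wild type makes geminates, the structural explanation deserves her chapter. Matching fractions would favour seeking another role. The scheme is unvalidated, so she should check doubtful junctions by comparing class averages with a known geminate structure.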